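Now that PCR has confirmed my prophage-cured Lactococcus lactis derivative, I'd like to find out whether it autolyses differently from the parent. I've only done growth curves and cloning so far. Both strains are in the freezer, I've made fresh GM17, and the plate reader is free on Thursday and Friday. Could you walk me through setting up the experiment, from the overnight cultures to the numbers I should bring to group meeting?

Compare OD loss in buffer at 30 and 37°C, with and without Triton X-100. Make detergent-free 37°C a main comparison, because lysis at 30°C can be too slow to separate strains, while Triton permeabilises membranes and can mask a difference. This may vary between strains, so run all four.

1. Streak both strains on Monday. On Wednesday, inoculate three colonies of each into GM17 and grow at 30°C without shaking.
2. On Thursday, dilute 1:50 into 10 mL and harvest each at OD600 0.5 to 0.6. Match OD rather than time, because growth phase affects lysis. Save 1 mL of each.
3. Spin at 5,000 g for 10 minutes, wash once in 50 mM potassium phosphate, pH 6.5, and resuspend in it to OD600 0.6.
4. Load two plates with 200 µL triplicates and buffer blanks, with and without 0.05% Triton.
5. On the 30°C plate, test prophage induction by diluting the saved cultures to OD600 0.2 in GM17, with and without 1 µg/mL mitomycin C, handling it as a cytotoxic. A crash only in the treated parent indicates prophage-driven lysis.
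6. Seal and read the 37°C plate every 15 minutes for 24 hours. Keep the other in a 30°C incubator, reading hourly from 0 to 6 hours and at 24. Shake first so that settling doesn't distort readings.

Subtract blanks and calculate percentage lysis as 100 × (starting OD minus current OD) / starting OD. Average the wells for each culture, giving three replicates per strain.

For each condition, bring mean curves with standard deviations, lysis at 6 and 24 hours, and the strain difference with its 95% confidence interval. Either strain could lyse faster, or neither, but two nearly flat curves are inconclusive. Repeat on another day, and restore the prophage before attributing a difference to it, since curing can introduce other mutations.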